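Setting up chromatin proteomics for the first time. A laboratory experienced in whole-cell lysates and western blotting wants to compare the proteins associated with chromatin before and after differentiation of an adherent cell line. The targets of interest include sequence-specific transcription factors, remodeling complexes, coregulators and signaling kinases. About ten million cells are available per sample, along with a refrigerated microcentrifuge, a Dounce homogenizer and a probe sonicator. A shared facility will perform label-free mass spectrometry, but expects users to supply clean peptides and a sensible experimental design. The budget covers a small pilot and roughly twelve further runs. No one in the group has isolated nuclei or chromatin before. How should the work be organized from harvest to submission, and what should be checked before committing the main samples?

I'd use a simple nuclear isolation with gentle chromatin washes, followed by SP3 bead digestion. Spend the twelve runs on four independent chromatin replicates per state and two whole-cell samples per state, which give a rough indication of whether changes simply reflect expression. Practice with westerns first, and agree on peptide requirements with the facility.

Scrape fresh cells into cold PBS. Resuspend ten million in 1 mL of 10 mM HEPES pH 7.9, 10 mM KCl, 1.5 mM magnesium chloride, 0.34 M sucrose, 10% glycerol and 1 mM DTT, with protease and phosphatase inhibitors. Add Triton X-100 to 0.1%, leave for eight minutes on ice, and spin at 1,300 g for five minutes. Check for free nuclei with trypan blue, using the Dounce only if intact cells remain. Wash once, lyse for 30 minutes on ice in 3 mM EDTA, 0.2 mM EGTA and 1 mM DTT with inhibitors, then pellet at 1,700 g and wash again. Avoid high salt, which strips transcription factors and kinases.

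Dissolve the pellet in 2% SDS with 50 mM Tris pH 8, sonicate until fluid, and measure protein by BCA. Reduce and alkylate 25 µg, clean up by SP3, digest overnight with trypsin at 1:50, and desalt on C18. S-Trap columns are a good alternative if the facility prefers them.

Before committing, blot equal cell equivalents of every fraction from both states, since differentiation can change lysis. Look for H3 and a known transcription factor in chromatin, little tubulin or mitochondrial marker, and the expected differentiation marker in whole lysate. Pilot duplicate preparations per state if affordable, requesting data-independent acquisition. Proceed if your target classes are detected and median variation between preparations is around 20% or less.

Include a coregulator such as YAP1 in those blots, since weak or indirect binders can wash away while H3 stays. Losses vary between labs, so check against immunofluorescence. If it looks nuclear but blots as soluble, try stabilizing complexes in intact cells with the cleavable crosslinker DSP (1 mM in PBS, 30 minutes at room temperature, then a Tris quench), alongside an uncrosslinked control. Omit DTT until the reduction step, and wash with 6 M guanidine to lower background, rinsing it out before adding SDS. Alternatively, try formaldehyde-based chromatin enrichment for proteomics (ChEP), accepting more background.

For the main experiment, process both states side by side, freeze the pellets, digest everything together and randomize injection order. Keep half of each lysate for validation.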